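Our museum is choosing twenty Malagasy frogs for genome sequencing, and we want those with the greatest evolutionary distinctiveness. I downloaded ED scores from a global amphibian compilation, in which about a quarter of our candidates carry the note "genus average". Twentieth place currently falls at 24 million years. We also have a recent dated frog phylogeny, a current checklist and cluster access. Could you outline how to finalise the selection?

Recalculate before choosing. Those genus averages are imputed scores, and you should expect them to run roughly 40% high overall, although an isolated lineage can be underrated. Tree-derived scores can hold up despite missing relatives, so neither accepting nor discounting the whole table is safe.

1. Label each score by origin. Count the imputed frogs above or near 24 million years, and inspect those far below too. If you add other sources, check their methods, because sharing relatives' ED errs low.

2. Impute positions instead of scores. Take the best-sampled dated tree of the whole clade, including frogs outside Madagascar. Fix its molecular topology, constrain each missing species to its genus or family, and sample many complete trees. PASTIS with MrBayes and a pure-birth prior is one route. This step matters most, because it lets you score every candidate in the same way.

3. Run picank-free base checks that tip names match your checklist, then use picante::evol.distinct with type = "fair.proportion" on each tree. This gives ED = Σ(L/n) from root to tip, where L is a branch's length and n is its number of descendant species.

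4. Rank by median ED, then keep the Malagasy species. Report how often each reaches the top twenty.

5. Plot published values (y) against new ones (x), coloured by origin, and calculate each group's median log(old/new), also inspecting families separately. Labs disagree about these biases, so this is your check on whether they apply here. Tree-derived values should lie near the 1:1 line. If they shift too, examine dating and sampling. Look out for oversplit genera as well, since splitting lowers ED.

If the computation proves impossible, rank the tree-derived scores and judge the others separately. A split from the closest living relative older than your cutoff supports admission, whatever the genus average says. List frogs lacking evidence either way as unresolved.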